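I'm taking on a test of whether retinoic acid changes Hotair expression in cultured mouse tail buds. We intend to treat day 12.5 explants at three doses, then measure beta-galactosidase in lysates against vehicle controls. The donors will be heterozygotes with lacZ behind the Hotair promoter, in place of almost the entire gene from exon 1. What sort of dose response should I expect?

The assay treats a promoter with the gene body removed as equivalent to the whole gene. Yet sequences inside a gene can help determine whether a usable transcript gets made. Without them, a reporter might sit at baseline whatever the normal copy is doing.

For Hotair that mechanism is conjecture, but the failure is real. The near-complete replacement produces the mutant tail phenotype without reporting expression, whereas the short replacement from exon 2 marks the tail bud faithfully. I therefore expect background activity in vehicle controls, and probably a flat curve. Repression would be invisible, and induction might be too. "No response to retinoic acid" would be an unsupported conclusion.

Before dosing anything, I'll confirm our breakpoints and stain about five untreated day 12.5 heterozygotes for up to 24 hours, with wild-type littermates and an established lacZ line. I'll also check the RNA in matching wild-type tail buds. Blank heterozygotes beside a blue control and detectable RNA would rule out this readout. In that case I'll measure Hotair itself by RT-qPCR in wild-type explants, or obtain the exon 2 allele if we need an enzyme assay.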